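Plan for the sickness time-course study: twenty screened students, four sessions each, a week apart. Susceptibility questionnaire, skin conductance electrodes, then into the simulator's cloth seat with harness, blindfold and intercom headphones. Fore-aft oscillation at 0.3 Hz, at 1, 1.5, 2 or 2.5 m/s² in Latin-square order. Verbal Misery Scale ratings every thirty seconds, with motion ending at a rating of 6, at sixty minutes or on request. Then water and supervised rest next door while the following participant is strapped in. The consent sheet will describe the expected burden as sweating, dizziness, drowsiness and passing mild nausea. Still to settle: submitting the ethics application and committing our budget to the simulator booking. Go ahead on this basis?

The consent sheet promises nothing worse than passing mild nausea, so we need to see whether the procedure can keep that promise. The basic design looks reasonable. A week between sessions limits carryover, and the Latin square spreads any remaining habituation across amplitudes. At 0.3 Hz, the strongest setting needs roughly 0.7 metres of travel each way if these are peak accelerations, which is plausible for a large simulator.

The stopping rule also looks protective, because 6 on the Misery Scale means slight nausea. However, it only fixes when we stop the motion. Sickness often builds slowly and then accelerates sharply, and it can keep rising briefly after motion ends. We are driving blindfolded people hard, near the most provocative frequency range. Someone could report 5 and be retching by the next prompt, or vomit while being unstrapped. Screening predicts individual responses only loosely, and skin conductance is no dependable alarm.

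Across eighty sessions, even a rough, illustrative risk of two percent per session gives about an eighty percent chance of at least one vomiting episode. That participant would be harnessed, unable to see, and experiencing something they had not consented to. The cloth seat would also absorb the vomit just as the next person is due. Its lingering smell could hasten nausea in later sessions, distorting the time course we want to measure in a way the Latin square cannot remove. We could face an ethics pause during a paid booking.

I'm fairly confident that vomiting is foreseeable here, although its frequency is uncertain, so we should make two changes before submitting and booking. First, we state in the application and consent sheet that strong nausea and vomiting can occur, and that symptoms may last for hours. Second, we prepare the sessions for it, with a sick bag in reach, a wipeable waterproof seat cover and booked time for cleaning and airing.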